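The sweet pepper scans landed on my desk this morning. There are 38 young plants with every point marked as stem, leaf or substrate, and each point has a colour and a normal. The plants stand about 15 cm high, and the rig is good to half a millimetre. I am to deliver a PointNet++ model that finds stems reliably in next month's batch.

My instinct is to jitter the points by half a millimetre. But that leaves each plant practically identical from one epoch to the next, and with only 38 the network can probably memorise where the stems sit. Colour and normals would survive much rougher treatment of the coordinates, so realism should not set my upper limit.

I will reserve validation and test plants, rescale everything to unit height, and cache the clean normals. Only training coordinates get noise, which will be Gaussian, independent and redrawn at each load. I must switch off the library's clipping.

My grid will be σ = 0, 0.02, 0.04, 0.08 and 0.12. The last is 18 mm, which will turn a pepper into a smudge. I will run it anyway, because settings that erase organ shapes can be worth roughly fifteen points of stem F1.

I will average validation stem F1 across seeds, widen the grid if it is still climbing, and pick from the flat region. This effect is not widely established, so the reserved test plants get the final say.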